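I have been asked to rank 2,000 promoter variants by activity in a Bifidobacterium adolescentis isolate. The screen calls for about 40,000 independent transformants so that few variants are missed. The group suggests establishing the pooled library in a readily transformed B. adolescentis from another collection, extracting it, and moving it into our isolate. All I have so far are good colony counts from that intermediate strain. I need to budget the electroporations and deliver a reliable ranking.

Colony counts depend on how a plasmid's methylation suits the particular recipient, so the intermediate's counts cannot set my budget. Its methylation could make our isolate's yield lower than unmethylated DNA would, and lost variants cannot be ranked.

With no matched donor, I will prepare the library in dam⁻ dcm⁻ E. coli, keeping coverage high. How often foreign methylation hurts is unsettled, so I would reconsider the intermediate if it won an equal-mass, triplicate pilot in our isolate. Dividing 40,000 by our isolate's total transformants per pulse will give the electroporations needed.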